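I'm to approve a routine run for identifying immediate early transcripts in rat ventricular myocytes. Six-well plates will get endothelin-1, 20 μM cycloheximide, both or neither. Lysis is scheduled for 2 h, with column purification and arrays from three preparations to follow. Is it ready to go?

I notice that we trigger something and then look only once, much later. Anything that flares and subsides in between will escape us. A bacterial pigment's precursor can do that, peaking at first colour and disappearing from the dark culture, probably by oxidation.

Our fleeting quantity would be inhibition. RNA can recover under cycloheximide, probably because stress kinases are active and feedback repressors absent, so my immediate early list would be too long.

It isn't ready, then. Even with flat drug-only controls, transcripts looking resistant at 2 h can be 20–80% inhibited at 1 h. I'll map first rises at 0.5, 1, 2 and 4 h, and run all four conditions from onset. Immediate early will require inhibition below 20% throughout, and those that lag and recover will go down as probable second phase.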